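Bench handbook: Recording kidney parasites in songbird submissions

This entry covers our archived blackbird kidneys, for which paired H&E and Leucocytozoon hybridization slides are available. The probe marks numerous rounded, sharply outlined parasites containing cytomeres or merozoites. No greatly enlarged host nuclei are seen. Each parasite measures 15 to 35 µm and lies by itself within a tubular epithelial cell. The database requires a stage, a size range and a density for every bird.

Score these as ordinary meronts by the routine procedure.

1. Note size and location first, because they determine the workup. A walled mass of roughly 200 to 300 µm without an enlarged host nucleus could be either a megalomeront or a vessel filled with meronts. That calls for further levels, smooth muscle actin staining and a search for a lining, erythrocytes and branches. These parasites are small and lie singly in tubular cells, so that workup is unnecessary.
2. Match the probe signal to the H&E slide. The probe establishes the genus, while morphology establishes the stage.
3. Count meronts in systematically spaced fields on one section. Choosing crowded fields inflates the result, and adjacent sections can show the same parasite twice.
4. Divide the count by the tissue area examined, in square millimeters, so that differently sized samples can be compared.
5. Measure each meront separately and enter the range, since each is an individual parasite. Note any tubular damage or inflammation, which density alone does not convey.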